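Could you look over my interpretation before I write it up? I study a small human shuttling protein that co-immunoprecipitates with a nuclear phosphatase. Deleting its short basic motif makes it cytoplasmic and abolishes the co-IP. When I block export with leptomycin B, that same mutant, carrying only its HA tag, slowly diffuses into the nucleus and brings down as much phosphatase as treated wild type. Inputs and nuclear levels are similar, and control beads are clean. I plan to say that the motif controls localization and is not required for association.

Your reading is sound, and I would go ahead.

I would hesitate if you had restored entry by attaching another nuclear localization signal. Such a signal is usually basic and might replace the deleted motif in binding, even at the other end of the protein. In that situation I would ask for substitutions at the third position of the native import core, to see whether association could be lost while the protein stayed nuclear.

Your mutant, though, reached the nucleus through a change in trafficking, with no new sequence. The HA tag is not basic. The protein therefore associates while lacking both the motif and any added stand-in, and you do not need those point mutants.

Finish with the ordinary comparison. Run wild type and deletion with vehicle and drug in independent replicates, and show inputs, bead controls and localization images beside the co-IP. Then state that the motif promotes nuclear accumulation and is dispensable for association under these conditions. Keep the word "association," because a co-IP establishes neither direct contact nor identical affinity.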